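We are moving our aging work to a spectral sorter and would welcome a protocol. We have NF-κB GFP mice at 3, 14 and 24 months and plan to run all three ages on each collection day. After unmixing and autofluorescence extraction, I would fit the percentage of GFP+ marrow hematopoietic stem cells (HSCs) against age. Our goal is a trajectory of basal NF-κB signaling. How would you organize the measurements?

Draw the trajectory from several endogenous readouts in fresh cells, and plot GFP as a companion measurement. Even after unmixing, percent positive is a tally of cells above a cutoff and within a gate. In one NF-κB GFP mouse line, that percentage is lower in old HSCs than in young ones, whereas separate endogenous assays indicate more basal signaling. Your fitted slope could thus point the wrong way.

1. At every age, measure surface IL-6R and TLR4 and Il6 mRNA in HSCs, and phospho-p65 in the broader stem and progenitor (LSK) compartment. Give this step most of your effort. Look for a shared direction, because other pathways also regulate Il6 and the receptors, and the mixture of LSK cells changes as mice age.

2. Check your own reporter during collection. Sort total HSCs from untreated animals regardless of fluorescence, saving each GFP+ percentage. Quantify several NF-κB target transcripts, including Il6, in those very cells. Opposing age trends disqualify the percentage as a sole measure.

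3. Assess inducibility with paired LSK aliquots from each age. Culture them for eight hours, one with 200 ng/ml LPS plus 1 µg/ml Pam3CSK4 and one without, then read GFP. In the line I mentioned, most LSK cells respond whether young or old. Responsive multipotent progenitors could, however, conceal silencing restricted to HSCs.

4. Assess colony potential by seeding 500 GFP+ or GFP− HSCs per age in methylcellulose. Transfer 5,000 cells to new medium on day twelve, and score secondary colonies after another twelve days. In that same line, GFP+ HSCs replate less well, particularly when old. This does not demonstrate that they differentiate out of the gate in a living mouse.

Present steps 3 and 4 as a description of the reporter, and use the joint result of step 1 to state how basal signaling changes with age.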